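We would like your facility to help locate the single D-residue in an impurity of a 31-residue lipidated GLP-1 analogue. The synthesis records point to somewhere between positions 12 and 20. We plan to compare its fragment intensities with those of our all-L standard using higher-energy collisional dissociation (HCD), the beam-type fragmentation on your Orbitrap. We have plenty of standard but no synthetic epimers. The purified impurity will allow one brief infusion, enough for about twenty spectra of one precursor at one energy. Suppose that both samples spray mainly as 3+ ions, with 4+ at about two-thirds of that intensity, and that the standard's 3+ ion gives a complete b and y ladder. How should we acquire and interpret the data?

An epimer has the same fragment masses as the standard, so localisation depends on the D-residue changing cleavage rates mainly at its neighbouring bonds. The stronger 3+ ion, with its complete ladder, is the obvious precursor. However, a ladder shows only that every bond can break, and says nothing about whether intensity changes will stay local.

The protons that make the peptide detectable also govern its folding and cleavage. From general knowledge of this drug family, the likely basic sites are two arginines near the C-terminus and the N-terminal histidine, while the lysine is acylated and no longer basic. This needs confirming against the actual structure. Three protons could then all be held at those sites, with the chain folded around them. Cleavage would depend on proton release and on contacts between distant residues, so one inversion could alter intensities throughout the ladder. That would distinguish the samples but might indicate the wrong position, with no synthetic epimers to expose the error.

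A fourth proton should be more mobile, and the extra repulsion should extend the chain. Cleavage would then depend more on local backbone geometry, which is the information required. Weaker signal is a poor objection, since two-thirds of the intensity worsens counting noise by only about a fifth. Incomplete 4+ coverage is possible, but only the bonds around positions 12 to 20 and some distant reference bonds are needed.

The plan is therefore to spend all twenty spectra on the 4+ ion. Beforehand, use the standard to find the lowest energy that covers this region while leaving some precursor, limiting secondary fragmentation. Bracket the impurity with repeated standard infusions matched in solvent and ion count to measure ordinary variation.

For each bond, sum fragment charge states, normalise to total fragment signal and plot the impurity-to-standard log ratio. A localised change exceeding that variation, ideally in both b and y ions, supports an assignment within about one residue. Scattered changes leave the site unassigned. Confidence in choosing 4+ is moderate, and any position obtained remains provisional.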